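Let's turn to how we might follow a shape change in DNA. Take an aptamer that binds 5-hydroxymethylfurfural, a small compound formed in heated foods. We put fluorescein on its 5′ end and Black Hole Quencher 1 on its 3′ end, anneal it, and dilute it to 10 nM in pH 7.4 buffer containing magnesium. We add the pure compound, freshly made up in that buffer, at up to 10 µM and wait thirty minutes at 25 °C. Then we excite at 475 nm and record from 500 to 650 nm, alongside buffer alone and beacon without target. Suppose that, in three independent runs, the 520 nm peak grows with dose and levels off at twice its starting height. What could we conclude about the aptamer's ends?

Fluorescein gets brighter when it spends less time near the quencher, so I'm inclined to read this as the ends separating. First I'll ask whether anything else in the tube could double the signal.

Could the compound itself be glowing? It is in up to a thousandfold excess, and neither blank contains it. But hydroxymethylfurfural is a small furan aldehyde that absorbs near 284 nm and essentially not at all at 475 nm. It would have to match the beacon's whole starting emission, peak where fluorescein does, and level off with dose, whereas its own fluorescence would rise linearly at these concentrations. Coloured products might matter in aged material or a food extract, but this is pure and fresh. It won't appreciably filter the light either.

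Could adding it change the dye's surroundings? Fluorescein responds to pH, and magnesium affects DNA folding, but the compound arrives in the same buffer with no organic solvent. At 10 µM, a neutral molecule won't shift the pH or tie up meaningful magnesium. Its aldehyde is far too dilute and sluggish to modify much DNA or destroy the quencher in thirty minutes at 25 °C.

What about handling? DNA at 10 nM can stick to tube walls, and fluorescein can bleach, but both lower the signal and affect the target-free beacon too. I see no reason for this small polar molecule to displace enough adsorbed DNA to double the reading. Annealing is shared by all samples, and any tendency of the labels to stick together simply helps set the starting fold.

I'd conclude that target binding shifts the labelled aptamer towards a shape in which its 5′ and 3′ ends are, on average, farther apart or less often in contact, with the plateau consistent with saturation. The doubling gives the direction of that change, though not a distance or evidence of complete unfolding.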